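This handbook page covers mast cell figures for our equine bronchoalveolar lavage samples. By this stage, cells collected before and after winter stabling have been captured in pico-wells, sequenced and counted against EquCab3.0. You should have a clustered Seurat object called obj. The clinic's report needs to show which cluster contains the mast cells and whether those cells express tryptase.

1. Locate the cluster with MS4A2, FCER1A, LTC4S, HPGDS and GATA2. This establishes its identity without relying on tryptase.
2. List its markers in descending order of fold change, and look for RET. Tryptase appears to carry that name, reportedly in NCBI release 103, so searching for TPSAB1, TPSB2 or unnamed loci can come up empty. Relaxing the filters cannot repair a wrong name.
3. Export the candidate's protein from our current reference and align it against human tryptases. This is the deciding check, because other releases may be correct. Accept a close match of around 275 residues that retains the catalytic histidine, aspartate and serine. Genuine RET has around 1,100 residues.
4. Run `FeaturePlot(obj, features = c("RET", "MS4A2", "FCER1A"))` and `VlnPlot(obj, features = "RET")`. A tryptase signal should fall in the same cells as the other two markers.
5. Once it is verified, write "tryptase (annotated as RET)" on the figure and update the shared gene mapping, so that later analyses inherit the correction. Avoid specifying TPSAB1 or TPSB2, because these checks do not tell them apart.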